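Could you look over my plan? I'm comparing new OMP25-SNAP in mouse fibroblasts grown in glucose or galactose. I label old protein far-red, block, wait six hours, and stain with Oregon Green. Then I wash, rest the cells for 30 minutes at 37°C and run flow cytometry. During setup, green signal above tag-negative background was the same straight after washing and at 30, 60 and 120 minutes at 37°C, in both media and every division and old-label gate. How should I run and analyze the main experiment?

A mitochondrial label reports only the protein that is still fluorescent when the cell reaches the laser. That matters in recently activated mouse CD8+ T cells, where some cells lose Oregon Green through mitophagy within about 30 minutes to two hours. A warm rest makes those cells appear to have synthesized less, so they have to be read directly after cold washes.

Your specific signal stays level from the end of washing through two hours, in both media and in all the gates you will compare. Your rest is therefore costing you no detectable label. Keep it, and use the ordinary procedure.

1. Prepare independent cultures in each medium, with tag-negative fibroblasts grown under the same conditions. Separate background controls matter because growth medium can affect autofluorescence.
2. Apply the far-red label, block, wash out the blocker and allow your six hours of synthesis. Block one extra sample just before green staining to show how much signal remains when no new reporter is available.
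3. Stain with Oregon Green at the concentration and duration you used during setup, since those are the conditions you know to be stable.
4. Wash, rest for 30 minutes at 37°C in the appropriate dye-free medium, and wash once more to remove released dye.
5. Collect the cells as you did before and acquire live singlets at constant instrument settings. Check that the experimental samples sit clearly above the tag-negative and freshly blocked cells.
6. Within each division and old-label gate, take the median green fluorescence and subtract the matching tag-negative median. Compare glucose with galactose using independent cultures as your replicates.

You can interpret the result in the usual way, as new reporter accumulated during the synthesis interval. This comparison needs neither immediate acquisition from ice nor a bafilomycin arm. Repeat your setup time course if you later change the cell type, reporter or dye.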